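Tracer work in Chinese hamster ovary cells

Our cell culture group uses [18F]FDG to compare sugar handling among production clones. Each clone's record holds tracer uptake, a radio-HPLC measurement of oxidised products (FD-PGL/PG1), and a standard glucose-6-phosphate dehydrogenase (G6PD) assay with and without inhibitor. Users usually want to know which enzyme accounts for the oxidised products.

Blocking glucose-6-phosphate oxidation does not necessarily block FDG oxidation. The inhibitors DHEA and G6PDi-1 can even elevate cellular FD-PGL/PG1 and uptake.

1. Assay FDG-6-phosphate oxidation with and without inhibitor, because drug effects can differ between substrates.
2. Knock down G6PD and hexose-6-phosphate dehydrogenase individually, blotting both to confirm selective loss.
3. Label intact cells and assign the peak by which knockdown reduces it, because drugs can point the wrong way. Expect a substantial fall only with G6PD.
4. Verify this in each clone, because experience elsewhere is mixed.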